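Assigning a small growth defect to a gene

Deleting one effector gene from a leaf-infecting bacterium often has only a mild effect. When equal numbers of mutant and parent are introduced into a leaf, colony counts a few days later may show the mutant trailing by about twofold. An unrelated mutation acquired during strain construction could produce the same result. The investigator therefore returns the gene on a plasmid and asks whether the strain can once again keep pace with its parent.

The most consequential choice is when to harvest. It seems natural to use the day on which the defect first appears, or an earlier day to limit plasmid loss. However, rescue can be undetectable during rapid growth, absent or partial as the population levels off, and apparently complete only well into the plateau. Stopping early can thus discredit a working construct.

Use a wild-type growth curve to place one harvest in each of these phases. For Pseudomonas syringae infiltrated into bean at 5 × 10⁴ CFU/ml, they correspond to days 4, 7 and 14. Specify the last as the primary endpoint beforehand, and provide plants for all three.

Begin with the native promoter, because constitutive expression may fail to rescue and, when strong, can impair even the parent. Mix the mutant and the complemented mutant separately with wild type at 1:1. Sample both competitions at each harvest, using at least three replicates in each of three experiments. Include an empty-vector control and measure plasmid retention. Calculate the competitive index:

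CI = (test/wild type in the leaf) ÷ (test/wild type in the inoculum)

Analyze log CI, first confirming that the mutant remains attenuated on the day concerned. Rescue requires a complemented CI significantly above the mutant's. It is partial if that CI is still below 1, and apparently full if it is indistinguishable from 1. Confidence intervals reveal whether such agreement merely reflects noise.

When even the last harvest shows no rescue, compete construct-bearing wild type against plain wild type. A cost in rich medium points to general burden, whereas a cost only in leaves points to an infection-specific effect. Independent deletions and single-copy complementation provide further tests.

Support for this schedule is narrow, and altered dosage or expression is only a possible explanation for the lag. Each new gene, host or construct needs its own time course, and a transient defect must be tested while it lasts.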